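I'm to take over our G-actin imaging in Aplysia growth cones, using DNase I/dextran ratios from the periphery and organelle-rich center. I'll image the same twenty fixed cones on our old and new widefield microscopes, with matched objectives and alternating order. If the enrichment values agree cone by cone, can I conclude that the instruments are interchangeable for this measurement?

This signal includes more than its name admits, which normally inflates an estimate, much as calipers add surrounding muscle to a mouse's cheek tumor. DNase I also labels filament ends and mitochondria, probably making peripheral enrichment look too small.

That matters when the ratio is used to infer the true monomer gradient. My question only concerns whether two instruments report the same fluorescence. Both will see the very same cones, with the same unwanted staining, so close agreement would answer it. I'll stain normally, plot each cone's difference between microscopes against its mean, and accept the new instrument if differences stay within ordinary repeat-imaging error.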